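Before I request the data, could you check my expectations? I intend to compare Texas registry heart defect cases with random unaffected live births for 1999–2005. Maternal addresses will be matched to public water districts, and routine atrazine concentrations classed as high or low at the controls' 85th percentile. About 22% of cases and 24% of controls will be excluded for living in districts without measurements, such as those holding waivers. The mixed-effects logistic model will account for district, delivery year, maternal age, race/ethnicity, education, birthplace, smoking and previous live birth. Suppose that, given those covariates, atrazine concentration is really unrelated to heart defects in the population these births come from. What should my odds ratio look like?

The exclusions are the first thing I'd consider, because districts with waivers probably have little atrazine, so your retained sample won't represent all Texas births. But selecting on district or exposure doesn't by itself create an association. For that, retention would have to depend on exposure differently in cases and controls, beyond your covariates. Monitoring is decided for whole districts without regard to any pregnancy's outcome, and your retention rates of 78% and 76% are close. That doesn't prove there is no bias, but it gives little reason to expect a material one.

I'd also consider whether milder defects are diagnosed less completely in rural, higher-atrazine areas. This could pull the estimate down, but it would need a substantial detection gap tracking atrazine after adjustment, and nothing you describe indicates one. Misclassifying exposure from addresses and routine samples wouldn't create an association either, provided it affects cases and controls alike.

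You should expect an adjusted odds ratio close to 1.0, with a 95% confidence interval that includes 1 about 95% of the time. The 85th-percentile cutoff affects precision without shifting that expectation, and the result will apply to births in monitored districts.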